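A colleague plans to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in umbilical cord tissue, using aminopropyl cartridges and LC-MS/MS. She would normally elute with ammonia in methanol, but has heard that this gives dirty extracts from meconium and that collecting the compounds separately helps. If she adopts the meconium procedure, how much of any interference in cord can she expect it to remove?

Run spiked cord alongside the full meconium procedure, and assay every fraction for EtG, EtS and interferences. That will supply her answer, because the benefit is established for meconium on CHROMABOND NH2 and no figure carries over to cord. In meconium, where ammonia in methanol leaves large interferences, the full procedure gives cleaner extracts and roughly 90% recovery or better. That percentage describes analyte recovered, not interference removed, and matrix effects can still top 20%.

She should retain the hexane extraction and the hexane and dichloromethane cartridge steps. After loading, washing and drying, she should collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile, which in bench experience with meconium leaves EtG and impurities bound. Next come washes with 1% formic acid in methanol and plain methanol, another drying, and 3% acid in methanol for EtG. If EtG appears in the 1% wash, a weaker wash is the first thing to try.

She should adopt the procedure for cord, with cord-matched calibrators, only once recovery and cleanliness both hold.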